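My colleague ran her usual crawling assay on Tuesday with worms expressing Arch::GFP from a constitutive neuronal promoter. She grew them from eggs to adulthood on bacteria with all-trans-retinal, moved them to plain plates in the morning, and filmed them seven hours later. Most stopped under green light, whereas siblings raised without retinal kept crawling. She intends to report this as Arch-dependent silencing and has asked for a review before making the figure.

Her reading is sound. Moving worms off retinal causes failure when Arch is made mainly afterward, as with a transfer just after heat shock: free retinal seems to run short in about 6 hours, well before the roughly 12 hours needed for full activity. Her promoter is constitutive, so Arch was present and loading throughout growth. Bound retinal lasts, and seven hours on plain plates is no reason to repeat the assay. She should plot the fraction stopped beside the unsupplemented control, state the light intensity, and report the result as planned.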